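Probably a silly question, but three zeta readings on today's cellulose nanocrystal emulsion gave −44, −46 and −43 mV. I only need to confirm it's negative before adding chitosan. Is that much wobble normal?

Yes, that is entirely normal, as repeat zeta readings commonly differ by a few millivolts. Yours average about −44 mV, so the emulsion is clearly negative and you can go ahead.

If you are aiming to coat the droplets, add the emulsion slowly to well-stirred chitosan at about pH 4 to 5, which limits clumping as the charge passes through zero. A reading of around +30 mV or more afterwards is a good sign that you have added enough.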